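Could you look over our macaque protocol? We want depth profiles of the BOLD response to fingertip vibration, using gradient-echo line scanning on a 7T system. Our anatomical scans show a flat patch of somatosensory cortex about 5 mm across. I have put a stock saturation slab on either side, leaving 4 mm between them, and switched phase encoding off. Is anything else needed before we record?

Yes, switch phase encoding back on and image what survives. Thick stock slabs have gradual edges, so your line could be twice the width of that patch.

Using functional timing, take an unsaturated reference, then lower the gap stepwise from +5 mm. Some scanners need the slabs to overlap, but go that far only while the centre stays bright enough. At each step, average about ten cross-line profiles and measure the half-maximum width, retained centre signal and fraction of signal outside your intended 4 mm.

In human work, stock slabs realistically give 6–9 mm, and squeezing harder sacrifices much of the line's own signal. Those figures may not transfer to a macaque, so let your sweep decide.

If no setting fits the patch with adequate temporal SNR, have four bands programmed. Two sharp 15 mm Shinnar–Le Roux bands, 3 mm apart, define the line, and two thick outer bands suppress everything else. This can reach about 4 mm, at higher SAR. Recheck width, centring and fat each session.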